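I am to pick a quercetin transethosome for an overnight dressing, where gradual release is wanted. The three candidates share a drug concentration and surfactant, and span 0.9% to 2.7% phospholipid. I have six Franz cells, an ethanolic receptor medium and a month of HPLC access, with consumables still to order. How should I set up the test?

I'll need a membrane, which means putting a great deal of solid surface in the path of very little drug. Weak contacts become significant when there are enough of them. Radiochemists can lose most of a labelled peptide to a plain glass vial while the liquid they sample looks excellent.

My membrane could be that vial, and anything it held back would look like the gradual release I'm seeking. Nylon is known to slow lipid-rich transethosomes disproportionately, probably because vesicles associate with it. I might select the fastest candidate believing it the slowest.

So agreement between membranes on dissolved drug won't clear them, and choosing the biggest solution-to-vesicle gap could reward the artifact. I'll order 0.2 µm nylon and PTFE, presoak them (an hour in 50% ethanol for the PTFE), and run every candidate plus solution six times on each. I'll get rate and lag from cumulative release against root time, and extract each membrane in ethanol. I'll choose the material with low retention and short lags throughout, especially at 2.7%.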